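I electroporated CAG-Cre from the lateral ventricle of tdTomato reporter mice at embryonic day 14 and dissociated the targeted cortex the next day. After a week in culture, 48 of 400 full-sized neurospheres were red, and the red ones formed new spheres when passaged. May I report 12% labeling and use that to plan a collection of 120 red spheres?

Red spheres arise when plasmid reaches their founders or those founders' ancestors. That step fails in adults, where ventricular electroporation mostly marks ependymal-layer cells that form only transient clusters. You electroporated at embryonic day 14, however, when dividing radial glia line the ventricle, readily take up DNA and can found spheres. Your positives also reach full size and survive passaging.

Go ahead and report 48/400, or 12%, for this preparation. Plan on 120/0.12, or about 1,000 total spheres, with a margin for variation between embryos.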